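An assumption locked into a fit sends its error into the numbers left unlocked. I keep meeting this in my reading.

Muscle MRI estimates fibre width from restricted water motion. Analysts may pin the unrestricted diffusion rate to its value along the fibres, which is probably too high. Water then seems more confined than it is, and the fibres come out too narrow.

Pollution models apportion airborne carbon using chemical markers. Pinning gas combustion at zero can boost the garbage burning estimate, probably because shared markers must go somewhere. Neither field gets an absurd answer as a warning.

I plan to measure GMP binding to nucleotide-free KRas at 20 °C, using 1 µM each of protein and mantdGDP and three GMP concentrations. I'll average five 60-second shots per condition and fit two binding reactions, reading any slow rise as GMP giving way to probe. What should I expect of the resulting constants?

I have pinned something too, the immediately available protein at 100%, and the rates must make up any difference. That is my overstated diffusivity, while slow protein conversion is my missing gas. KRas can act as if a quarter were temporarily unable to bind. Calculation, without direct confirmation, says this inflates the on-rate of a competitor that lingers, but GMP probably equilibrates too quickly for either fitted rate to be meaningful. I might even assign GMP a phase it never caused.

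I'll therefore record 60 seconds without GMP and fit one-step binding numerically. Any rise beyond the predicted tail means adding a reversible non-binding state, with its share free, and fitting control and competition together. If GMP merely slows binding and adds no phase of its own, I'll report only Kd.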